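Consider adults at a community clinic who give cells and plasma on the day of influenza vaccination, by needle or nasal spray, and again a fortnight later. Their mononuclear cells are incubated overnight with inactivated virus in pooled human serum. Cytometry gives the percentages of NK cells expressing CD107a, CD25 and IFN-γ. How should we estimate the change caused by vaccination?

Write the background-subtracted response as R(cells, serum). Pooled serum fixes the second input with influenza IgG already present, so CD107a and CD25 scarcely move. CD25 requires IgG and type I interferon, but not detectably IL-2. Hence vary each input separately.

The antibody effect is R(baseline cells, later plasma) − R(baseline cells, baseline plasma), using CD107a, per vaccine type. It can be positive after intramuscular vaccination, but evidence conflicts, so check its sign.

The cellular effect is R(later cells, pool) − R(baseline cells, pool), using IL-2-dependent IFN-γ. Calculate it by cytomegalovirus status, in one lot with and without protein G depletion.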